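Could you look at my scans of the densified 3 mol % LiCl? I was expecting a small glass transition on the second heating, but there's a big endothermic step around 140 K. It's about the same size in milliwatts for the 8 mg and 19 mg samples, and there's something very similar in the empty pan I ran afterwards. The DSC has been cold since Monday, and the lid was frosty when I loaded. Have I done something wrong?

That step almost certainly comes from the instrument. A real glass transition would be about 2.4 times larger in the 19 mg sample than in the 8 mg one, and absent from the empty pan. I'm going by your description, but the likeliest cause is frost in the cell after days of running cold and loading under a frosty lid. That is easily fixed, and your remaining material should be fine.

1. Dry the cell first. Remove the pans, shut down the cooling as the manual directs, and let everything reach room temperature under dry purge. Dry the lids, then hold the cell at about 100 °C for an hour and purge overnight if you can. Replace the reference pan, which may have collected moisture too.

2. Run empty pans through your exact program, including the second heating. If the step has gone, you can carry on.

3. If it remains, check for a wet or leaking purge line, a low gas flow or a badly seated lid, and repeat the blank.

4. If it survives that, suspect the cooling control or a start-up transient. Change the starting temperature by 10 K, since a transient will move with it. A step that stays put in a dry cell is one for the service engineer, so send them the blanks.

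For the repeat, use about 20 mg, start near 95 to 100 K, and hold until the signal settles. Scan at 10 K/min, or 30 K/min for a larger signal, and end the first heating after the HDA to LDA exotherm but before crystallization, or there may be little glass left to see. Keep the lid open as briefly as possible, ideally under a nitrogen-flushed bag.

I wouldn't try to rescue the old scans by subtraction, because frost changes between runs and the artefact sits just where your transition is expected. The real step may be only tens of microwatts, so check that it scales with mass.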